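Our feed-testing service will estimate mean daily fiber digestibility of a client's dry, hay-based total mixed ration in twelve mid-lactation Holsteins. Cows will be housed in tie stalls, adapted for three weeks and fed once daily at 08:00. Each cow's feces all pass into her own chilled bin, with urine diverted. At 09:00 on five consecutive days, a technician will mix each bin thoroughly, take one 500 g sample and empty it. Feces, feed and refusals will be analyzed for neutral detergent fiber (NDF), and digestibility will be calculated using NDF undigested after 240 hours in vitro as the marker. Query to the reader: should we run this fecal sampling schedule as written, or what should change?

The marker calculation compares the ratio of NDF to undigested NDF in the feces with the same ratio in the feed consumed. The fecal sample must therefore represent the whole day's output. With once-daily feeding, fecal composition can cycle over 24 hours, and a rectal grab taken at 09:00 every day could carry the same bias in all twelve cows, invisible in their agreement.

Here, however, 09:00 is only the time at which the bin is emptied. Each bin holds everything passed since the previous emptying, so every hour contributes in proportion to the feces produced. Thorough mixing makes the sample a full daily composite, and additional sampling times would add no coverage. The one-hour offset from feeding is immaterial, since each collection spans a complete cycle.

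Feces passed early wait longer than those passed late, which could matter if fiber continued to ferment. Chilling makes that loss small over one day, and diverting urine prevents contamination. A 500 g portion of well-mixed feces is ample for both analyses. Total output need not be weighed, because the marker supplies the ratio.

On the intake side, cows can sort a dry, hay-based ration, so feed offered may differ from feed eaten. Analysis of refusals allows for that, and tie stalls keep each cow's intake separate. Three weeks is adequate adaptation, while five consecutive days smooth out variation in intake and passage. Incomplete marker recovery would be a shared error, but the 240-hour residue is an appropriate internal marker for a forage-rich diet, is measured alike in feed and feces, and would not be improved by different sampling hours.

Run the fecal sampling schedule as written. Each sample represents a complete, mixed 24-hour collection, so there is good reason for confidence that the fixed sampling time will not bias mean daily fiber digestibility.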